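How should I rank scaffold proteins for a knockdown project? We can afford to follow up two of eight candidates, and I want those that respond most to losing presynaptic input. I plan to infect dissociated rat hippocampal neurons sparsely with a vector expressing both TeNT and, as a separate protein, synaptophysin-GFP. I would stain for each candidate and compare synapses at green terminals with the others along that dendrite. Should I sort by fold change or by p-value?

Sort by fold change with its uncertainty, but change the baseline first. In this preparation, many terminals that lack intact VAMP2, which TeNT cuts, have no detectable GFP. They will sit among your "others" even with a severe threshold. They may be a small share, but any that are silent narrow the contrast, and you could discard a candidate whose real response gets lost in the noise.

Split each plating, giving one half your TeNT vector and the other a virus carrying only synaptophysin-GFP. Infect on the same day, fix at the same age and stain together. In both halves, measure only spines clearly contacted by a green terminal. For each candidate, calculate log2(TeNT mean / reporter-only mean) per preparation, then average across preparations.

Your baseline now contains no toxin, and any preference of the virus for certain neurons applies to both groups. You lose pairing along a dendrite, and network activity may differ between dishes. People adopt this design out of caution, without a direct trial against neighbors.

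Take forward the two candidates with the largest consistent changes from the reporter-only baseline.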